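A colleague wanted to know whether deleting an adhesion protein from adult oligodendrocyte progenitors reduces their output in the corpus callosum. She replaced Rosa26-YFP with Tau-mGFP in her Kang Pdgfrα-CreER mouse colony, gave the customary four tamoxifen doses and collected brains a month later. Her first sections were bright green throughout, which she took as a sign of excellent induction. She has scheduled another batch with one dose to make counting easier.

Such sections can arise from the pairing itself: Kang, though specific with Rosa26-YFP, can label tissue broadly with Tau-mGFP, early or late, even after one dose. Her repeat will probably be uncountable too. She should trace with Rivers Pdgfrα-CreERT2, which marks some progenitors plus their descendants. Because evidence is sparse, she should first verify resolvable cells at days 7 and 30 against vehicle and Cre-negative controls. Weaker deletion could conceal a defect, so she should also give EdU to Kang mice without Tau-mGFP and compare EdU/CC1 double-positive densities between genotypes.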